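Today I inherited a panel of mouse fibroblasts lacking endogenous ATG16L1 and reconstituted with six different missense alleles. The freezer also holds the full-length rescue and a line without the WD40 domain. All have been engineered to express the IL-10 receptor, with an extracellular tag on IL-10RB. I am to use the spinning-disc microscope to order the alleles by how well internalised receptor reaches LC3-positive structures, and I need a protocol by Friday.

The overlap visible in fixed cells is approximately the rate at which receptor arrives multiplied by how long it stays. For IL-10RB the stay is probably short, so ligand alone would leave good and bad alleles looking equally blank. I will pretreat with bafilomycin A1, which brings the overlap out, presumably by slowing trafficking and degradation.

My one worry is that this drug stops the WD40-dependent lipidation driven by the V-ATPase. However, a WD40 requirement does not itself predict inhibition. With this receptor, treated full-length cells show plenty of overlap and deletion cells show less.

Here is my order of work.

1. I will express LC3B stably at matched levels, since the assay rests on ectopic LC3B, and run both reference lines every time.
2. Every line gets 75–100 nM bafilomycin in complete medium for one to two hours.
3. I will then label surface receptor on ice without withdrawing the drug.
4. Uptake starts with warm medium holding bafilomycin and 50 ng/ml IL-10. Vesicles should appear in 5–15 minutes, so I will first stop at 30.
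5. I will fix in 100% methanol at −20°C for five minutes and stain for LC3.
6. Cell by cell, I will calculate LC3-positive receptor vesicles over total receptor vesicles. I will also plot the totals, as losing WD40 reduces early vesicles even under the drug.
7. Because ordinary autophagosomes pile up too, I will include coverslips without cytokine and rescore images with one channel displaced.
8. I will express each allele as (allele − deletion)/(full-length − deletion).

Neither the best timing nor sensitivity to mild alleles is established. Before running the panel, I will look for the briefest treatment that clearly splits the references, and without that split I will not rank anything. My write-up will describe delivery, since overlap cannot prove that LC3 is lipidated on the receptor's own membrane.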